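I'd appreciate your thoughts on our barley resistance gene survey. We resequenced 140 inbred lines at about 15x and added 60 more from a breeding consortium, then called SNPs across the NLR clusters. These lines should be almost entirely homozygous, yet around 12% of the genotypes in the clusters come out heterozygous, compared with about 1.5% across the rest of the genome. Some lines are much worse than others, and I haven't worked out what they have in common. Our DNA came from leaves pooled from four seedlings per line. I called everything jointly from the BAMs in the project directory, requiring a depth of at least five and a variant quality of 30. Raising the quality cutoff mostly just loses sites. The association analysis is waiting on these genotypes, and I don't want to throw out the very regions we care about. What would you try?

My best bet is that reads from NLR copies missing from your reference are piling onto their relatives, creating confident false heterozygotes. Lines with divergent haplotypes would suffer most.

1. Check depth and allele balance first. Excess depth and recurring heterozygous sites indicate collapsed copies. Mask those genotypes using mapping quality and normalized depth, or remap to barley pangenome assemblies.
2. Compare the consortium lines with yours, including BAM headers. Different references, aligners or settings can divide reads differently among similar copies, and joint calling won't undo that. If pipelines differ, remap all reads from a few bad lines to the whole genome with yours. If their calls change, realign everything identically.
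3. Look for long heterozygous blocks at normal depth extending beyond the clusters. These suggest residual segregation or mixed seed, which genotyping single seedlings would confirm.

Don't force heterozygotes to homozygous calls. Start the association with clean flanking SNPs and per-gene depth, adding k-mer association for unresolved clusters, since the extra copies may carry the resistance.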